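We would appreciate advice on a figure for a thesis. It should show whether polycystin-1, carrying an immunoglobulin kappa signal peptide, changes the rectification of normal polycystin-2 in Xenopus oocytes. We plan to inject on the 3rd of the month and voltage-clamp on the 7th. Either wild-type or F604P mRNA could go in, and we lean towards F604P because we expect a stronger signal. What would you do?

Inject 90 ng of wild-type mRNA, with and without polycystin-1, shake the oocytes continuously and record on the 10th. Wild-type current needs about a week and would be undetectable after your four days.

F604P would mislead you. Polycystin-1 gives wild-type channels more inward current and less outward rectification, but does the reverse to F604P. The mutation is the likely cause, though the doses differ too.

Verify that your current exceeds same-age water-injected controls and is suppressed by dominant-negative D643K, co-injected 1:1. Build the figure from those day-7 wild-type curves.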